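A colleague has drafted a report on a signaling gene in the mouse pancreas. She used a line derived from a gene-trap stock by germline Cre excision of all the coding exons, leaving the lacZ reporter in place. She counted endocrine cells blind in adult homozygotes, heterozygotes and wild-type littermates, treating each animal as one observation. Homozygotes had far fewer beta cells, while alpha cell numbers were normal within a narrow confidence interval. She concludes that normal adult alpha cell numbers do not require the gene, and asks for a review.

The conclusion is sound. A severe defect beside an untouched cell type deserves a second look when it comes from a trap that retains its coding exons. In such animals, some transcripts may bypass the cassette and make enough protein to protect the less sensitive cells. The remedy is to repeat the comparison in a germline deletion.

Her line is already such a deletion. Although it descends from a trap and still carries lacZ, its coding exons were removed in the germline. Skipping the cassette could not restore the protein in alpha cells or anywhere else. Her argument also makes no appeal to a negative antibody stain, so there is no expression claim to revisit.

The rest follows good routine practice. Littermates control for age and background, heterozygotes form their own group, counting was blind, and the interval is narrow enough to exclude a substantial loss. She has also confined her claim to adult cell number, which is what she measured. The report can go forward as written, without further breeding.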